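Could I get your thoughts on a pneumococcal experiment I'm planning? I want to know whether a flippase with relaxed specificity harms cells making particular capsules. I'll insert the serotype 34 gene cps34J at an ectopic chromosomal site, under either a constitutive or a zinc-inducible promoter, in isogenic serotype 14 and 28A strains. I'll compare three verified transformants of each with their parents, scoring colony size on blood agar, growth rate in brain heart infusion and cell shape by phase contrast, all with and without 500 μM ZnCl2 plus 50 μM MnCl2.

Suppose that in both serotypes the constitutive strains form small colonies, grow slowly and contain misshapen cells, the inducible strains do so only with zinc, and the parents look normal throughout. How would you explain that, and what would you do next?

I first want to know whether the damage follows the gene or the way I switch it on. Excess zinc can starve pneumococci of manganese, but the added manganese counters that, the parents tolerate the mixture, and the constitutive strains are sick without it. An insertion effect or stray mutation also fits poorly, since the inducible strains are healthy until induced. That leaves Cps34J expression as the cause.

I then wonder whether making an extra membrane protein is harmful regardless of what it transports. That would need a substantial burden, which seems less likely from a single chromosomal copy than from a multicopy plasmid. Still, both serotypes are affected, so these results alone cannot exclude it or establish that the harm depends on capsule type.

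The flippase's own activity offers a better explanation. Capsule repeat units are built on undecaprenyl phosphate, the same scarce carrier that peptidoglycan and teichoic acid synthesis need. A permissive flippase could export unfinished units before the cytoplasmic enzymes complete them. If the polymerase handles those poorly, they would accumulate outside with the carrier still attached, starving wall synthesis. That would give slow growth and misshapen cells even with the native flippase present.

My reading is therefore that Cps34J is toxic in both backgrounds, most likely by flipping incomplete precursors and trapping the lipid carrier. Next I would delete the initiating glycosyltransferase gene, cpsE, in the inducible strains, which should abolish the toxicity if capsule precursors are responsible, and check that restoring cpsE brings it back. I would also express each serotype's own flippase and a transport-defective Cps34J at comparable levels, and test Cps34J in a serotype 34 background, expecting all to be tolerated. Rescue by extra UppS, which makes more carrier, would support sequestration specifically. I would work from fresh, uninduced stocks, because capsule-loss suppressors will quickly overtake the sick cultures.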